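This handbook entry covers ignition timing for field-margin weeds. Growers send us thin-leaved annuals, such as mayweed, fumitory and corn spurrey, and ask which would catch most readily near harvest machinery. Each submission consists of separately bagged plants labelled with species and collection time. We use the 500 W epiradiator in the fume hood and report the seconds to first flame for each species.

1. Clamp 2-mm wire mesh about 1 cm above the disc, and load samples onto the mesh. This step matters most. Fine foliage laid on the disc itself can ignite immediately, erasing differences between species in a way that repeat runs cannot repair.

2. Let the heater stabilise, set a vertical airflow of 0.1 m/s, and check for 370–400 °C with a thermocouple at the vacant mesh. Wattage alone does not tell you how strongly a sample is heated.

3. Split each plant's foliage. Store one part sealed for no more than 48 hours from collection, and dry the other at 70 °C for 48 hours or longer, weighing it before and after. Testing both helps separate the effect of water from that of the leaf itself.

4. Prepare 0.2 g lots of 2-cm segments. Lighter lots may fail to light, while heavier ones bring pile height into play.

5. Make preliminary runs with the thinnest dry and thickest fresh material. Widen the gap if flame comes at once, and narrow it if there is only smouldering. Accept the height when both flame and the faster clearly outlasts loading. This check is needed because the starting values have only limited support, all of it from grasses, for which delays of a few seconds are expected.

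6. Secure the clamp and choose the number of plants from the preliminary variance. Moving the mesh later would change the delays and could be mistaken for a species difference.

7. Record at 25 frames per second, and divide the frames between loading and first flame by 25. Reaction time makes a stopwatch too coarse.

8. Inspect the shortest delays. A cluster at the timing limit means that the heating was still too strong.

9. Report moisture as (fresh mass − dry mass)/dry mass, and its effect as fresh delay minus dry delay. Include mesh height, temperature and ignition source, since values are comparable only when these match. Tell the grower that leaf tests do not establish how whole plants burn.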